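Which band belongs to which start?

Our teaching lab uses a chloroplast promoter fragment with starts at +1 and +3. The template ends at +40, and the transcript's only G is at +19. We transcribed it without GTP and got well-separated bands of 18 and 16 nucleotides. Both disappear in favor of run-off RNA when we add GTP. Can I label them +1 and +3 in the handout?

Best answer: Normally you subtract the band length from the stop position, which can fail when downstream RNA leaks through to a second stop and matches the upstream product. That requires two stops separated by the same distance as the starts, and it calls for identifying the 5′ ends.

Your transcript has just one G, so there is no second stop. Anything passing +19 would run off at 40 or 38 nucleotides, far above your pair. Go ahead and label the 18-mer as +1 and the 16-mer as +3.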